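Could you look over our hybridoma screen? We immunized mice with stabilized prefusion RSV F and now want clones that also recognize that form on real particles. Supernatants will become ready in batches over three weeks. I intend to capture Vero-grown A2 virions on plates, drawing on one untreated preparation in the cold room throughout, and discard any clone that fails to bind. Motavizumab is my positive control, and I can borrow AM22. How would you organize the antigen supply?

Most people would keep one untreated batch cold and trust the motavizumab control. That would discard your best clones. Virion F spontaneously loses its prefusion shape, nearly completely within about three refrigerated days, while motavizumab binds either shape and keeps looking healthy.

Collect new particles near 60 hours after infection by cold scraping and clarification, with no sonication. Screen that day or fix immediately, because refolding is permanent. Compare untreated material with a formaldehyde series held at room temperature for 12–24 hours. Roughly 0.016–0.18% is a provisional window from one laboratory. Too little permits decay, and too much destroys antibody binding.

Evaluate each condition by sandwich ELISA against your immunogen, using capture that obstructs neither control antibody. At a linear-range absorbance, multiply standard concentration by the matching sample dilution factor. Divide the AM22 result by the motavizumab result. Choose the center of the range where this ratio and total F stay high.

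Dialyze into 550 mM sodium chloride, freeze at −80 °C and confirm inactivation independently. Repeat both controls with each screening batch before rejecting clones.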